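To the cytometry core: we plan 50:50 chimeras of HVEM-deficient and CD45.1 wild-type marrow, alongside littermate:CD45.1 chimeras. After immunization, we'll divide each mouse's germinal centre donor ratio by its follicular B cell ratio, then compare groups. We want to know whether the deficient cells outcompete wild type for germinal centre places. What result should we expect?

Uneven engraftment is the usual concern, but your follicular ratio accounts for it.

You are also scoring against a comparator that can respond, which misleads whenever a relative value is read as one component's own behaviour. In RNA sequencing, a gene with flat counts seems to fall when divided by growing library totals. Likewise, HVEM-deficient cells can suppress their partners, so even a control-corrected gap may be mostly wild-type loss. Assigning it to either side takes separate comparisons of each population with its control counterpart.

You, however, are asking who wins, and holding a rival back counts as winning. Expect the corrected ratio to favour the deficient cells. Keep your analysis, treat mice as replicates, and report the result as fitness relative to competing wild-type cells.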